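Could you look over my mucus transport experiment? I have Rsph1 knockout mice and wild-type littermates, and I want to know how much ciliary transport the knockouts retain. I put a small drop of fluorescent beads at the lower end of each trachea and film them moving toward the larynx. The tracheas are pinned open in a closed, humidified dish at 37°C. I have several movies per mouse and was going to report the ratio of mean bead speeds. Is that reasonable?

Yes, go ahead with that ratio. Tracer movement misleads when it is recorded in a breathing animal, where exhaled air can carry material mouthward at most of the normal rate despite immotile cilia. That effect is no fixed background, so intact mice are best given tracer and imaged immediately after euthanasia at 37°C. Its size is disputed between laboratories, and you would want to compare live and euthanized groups if you moved to whole animals.

Your tracheas are pinned in a closed dish. No breath passes over them, so the ordinary analysis applies.

1. Calibrate pixel size and frame interval, and code the files so that whoever tracks the beads cannot see the genotype.
2. Confirm that bead volume, temperature and time since dissection were similar in both groups. Exclude torn or dried regions by the same rule throughout.
3. Use a pin or tissue landmark to remove stage drift.
4. Track beads over the same interval in comparable regions. Include stationary beads, since choosing only the movers would flatter the knockouts.
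5. Divide each bead's net displacement toward the larynx by the elapsed time. Total path length would count jiggling and circling as useful transport.
6. Average within each movie and then within each mouse. Your sample size is the number of mice.
7. Report 100 × mean knockout speed/mean wild-type speed, with a confidence interval obtained by resampling mice within each genotype.

Before interpreting the ratio, make sure the wild-type tissue from each session shows steady movement toward the larynx. If it does not, look for cooling, drying or dissection damage. With healthy controls, you can read sustained, directed movement in the knockouts as remaining ciliary transport under your dish conditions.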